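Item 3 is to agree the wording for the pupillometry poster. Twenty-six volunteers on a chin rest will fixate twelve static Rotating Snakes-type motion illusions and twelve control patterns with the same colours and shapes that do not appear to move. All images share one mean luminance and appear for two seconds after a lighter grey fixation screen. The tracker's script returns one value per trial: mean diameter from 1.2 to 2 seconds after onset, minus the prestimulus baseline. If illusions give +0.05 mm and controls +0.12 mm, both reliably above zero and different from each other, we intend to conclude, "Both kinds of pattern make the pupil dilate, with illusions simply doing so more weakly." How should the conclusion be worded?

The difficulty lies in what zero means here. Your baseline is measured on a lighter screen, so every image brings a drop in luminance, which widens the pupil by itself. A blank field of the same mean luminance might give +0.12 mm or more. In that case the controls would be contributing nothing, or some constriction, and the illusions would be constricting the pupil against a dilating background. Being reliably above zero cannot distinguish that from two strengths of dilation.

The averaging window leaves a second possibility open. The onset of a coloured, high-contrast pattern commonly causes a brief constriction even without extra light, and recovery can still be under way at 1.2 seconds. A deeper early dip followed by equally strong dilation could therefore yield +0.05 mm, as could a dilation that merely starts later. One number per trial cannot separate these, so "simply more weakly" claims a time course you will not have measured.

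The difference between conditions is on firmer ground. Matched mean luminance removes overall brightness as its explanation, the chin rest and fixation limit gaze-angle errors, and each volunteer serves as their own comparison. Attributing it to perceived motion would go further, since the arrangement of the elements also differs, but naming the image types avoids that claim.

When the image appears, dimming relaxes the iris sphincter while the new pattern can drive it to contract. Both influences arrive within a few hundred milliseconds, so the pupil could shrink and turn around before your script reads anything. Does the balance differ between your image sets? Only the early samples can show that.

Physiology does not say which influence wins. It takes actual recordings to know that, with displays like these, illusions tend to cause a net constriction from about 400 ms, recovering after roughly a second, while controls keep slowly dilating. The basis for that expectation is narrow, so your timings may differ. The sign of the slope between about 400 and 650 ms is the simple test.

Treat the positive illusion value as probable recovery from constriction, and remove the claim of weaker dilation. Change the script to retain the whole presentation, then report the traces, overall means and early slopes. With the dip confirmed, the poster should read: "On changing to a darker image, pupils briefly constricted and then recovered for illusions, but widened progressively for matched controls."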